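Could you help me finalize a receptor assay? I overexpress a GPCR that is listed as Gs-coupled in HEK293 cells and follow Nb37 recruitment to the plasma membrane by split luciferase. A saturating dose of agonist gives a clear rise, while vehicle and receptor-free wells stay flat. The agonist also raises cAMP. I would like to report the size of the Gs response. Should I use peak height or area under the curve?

Either measure could overstate Gs until you test for a Gq/11 contribution. Many receptors listed as Gs-coupled activate Gq/11 too, and Nb37 responds to that as well. Your flat controls cannot separate the two, and cAMP says nothing about the sensor's specificity.

Divide your cell suspension, with substrate added, into two portions. Give one 1 µM YM-254890 to inhibit Gq/11 and the other matched 0.1% DMSO. Incubate for 30 minutes at 37°C and do not wash the drug out. Record 5 minutes of baseline, then 30 minutes with agonist or vehicle in each portion.

Express every well relative to its mean baseline, and subtract the vehicle average from the agonist average within each pretreatment. The response that survives YM-254890 is your Gs component, so take the peak or area from that curve.

Overlay it on the DMSO curve first, watching the earliest readings, where Gq/11 tends to contribute most. Few receptors have been examined this way, so let your traces decide. If they coincide, you can omit the drug for this receptor at this membrane.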